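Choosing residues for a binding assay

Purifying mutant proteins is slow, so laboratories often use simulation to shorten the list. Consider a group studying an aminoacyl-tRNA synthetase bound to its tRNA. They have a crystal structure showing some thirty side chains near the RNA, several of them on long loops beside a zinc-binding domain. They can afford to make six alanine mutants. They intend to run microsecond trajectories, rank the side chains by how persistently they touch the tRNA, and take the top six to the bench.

The ranking is useful only if contacts break for physical reasons, so settle the solvent model first. With ff19SB/OL3, the polarizable water O3P can disorder loops, chain ends and metal sites in a few hundred nanoseconds. An important loop residue would then look dispensable. Simply defaulting to OPC leaves another risk, because interfaces and intricate RNA folds can deteriorate in it, sometimes only after 500 ns.

Begin by marking the loops, termini, metals and tertiary contacts of the tRNA elbow. Prepare the complex twice in fixed-charge water, once with ff19SB/OL3 and OPC and once with ff14SB/OL3 and SPC/E. Give each its matching ion parameters, 0.15 M salt and at least 10 Å of padding, and bond or restrain structural metals. After minimization, relax the restraints in stages from all solute atoms to heavy atoms, backbone and none. Collect about four 500 ns replicas per setup, and inspect them before extending.

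Most importantly, plot interface and tertiary contacts against time for the full length of every run. An average hides the difference between a contact that flickers and one that vanishes as the fold fails. Calculate separate protein and RNA RMSDs, and check metal distances and per-residue fluctuations. If a setup seems to explore more conformations, examine its principal component loadings and view the residues responsible.

Next, calculate each side chain's occupancy as the number of frames with a hydrogen bond to RNA divided by the total frames. Do this under both strict (under 3.0 Å, over 135°) and loose (under 3.5 Å, over 120°) definitions, comparing setups within each. Favor residues that rank highly in both setups while the complex is intact, and label disagreements as unresolved.

These solvent effects are documented for few complexes, especially interface loss in OPC. SPC/E tends to give tighter interfaces, which need not be more accurate, so the binding assay remains the test.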